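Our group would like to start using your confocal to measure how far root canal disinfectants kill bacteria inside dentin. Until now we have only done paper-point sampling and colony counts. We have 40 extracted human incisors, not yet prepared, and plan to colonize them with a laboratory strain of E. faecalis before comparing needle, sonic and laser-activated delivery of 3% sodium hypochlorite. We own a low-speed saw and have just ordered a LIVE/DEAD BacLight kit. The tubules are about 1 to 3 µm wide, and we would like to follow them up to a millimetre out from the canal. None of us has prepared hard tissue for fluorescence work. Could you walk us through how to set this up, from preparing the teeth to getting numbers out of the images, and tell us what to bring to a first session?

I'd infect and irrigate the roots whole, then split them lengthwise. The confocal sees only tens of microns into dentin, so you follow that millimetre across the exposed face. Pilot four teeth, leaving eight per method and twelve controls.

1. Keep the teeth wet, cut roots to 12 mm and shape identically under saline, say to 40/.06. Cut two outer lengthwise grooves, stopping short of the canal. Orient them consistently, since penetration is deeper buccolingually.
2. Open the tubules with 17% EDTA in an ultrasonic bath, piloting up to about four minutes. Rinse thoroughly and autoclave. Avoid hypochlorite here: especially with EDTA, it can damage dentin so that it stains red, fading with depth just like killing.
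3. Incubate with E. faecalis in BHI at 37°C for three weeks, refreshing every two days. If pilot colonization is shallow, centrifuge the inoculum in.
4. Seal the apex and outer surface, then irrigate with matched volumes and times. Neutralize with 5% sodium thiosulfate and rinse. Use four saline controls, one heat-killed root and one uninoculated root. Put two more uninoculated roots through each method to measure how much red, if any, the treatment itself adds.
5. Split with a chisel, since sawing smears the tubules. If faces are too uneven, saw 1 mm cross sections and clear briefly with EDTA, checking that live controls stay green and background doesn't rise.
6. Stain with 1.5 µL of each dye per mL of saline for 15 minutes in darkness, then rinse. Image immediately, unfixed and face down in saline.
7. Scan sequentially, using 488 nm for SYTO 9 and 561 nm for propidium iodide. Tile outward at 20x at preset coronal, middle and apical positions, taking 20 µm stacks. Confirm at 63x that the red is cocci.
8. In Fiji, fix thresholds from the controls and exclude diffuse matrix and tubule wall staining, so treated uninoculated roots show almost no dead cells. Calculate red area over total stained area in 100 µm bands. Report how far killing exceeds the saline controls and whether green cells remain within that zone, treating each tooth as one replicate.

Record total stained area too, because hypochlorite can leave dark zones instead of red cells. Colony counts from the other half's dentin shavings make a good cross-check, and should be your readout if red dentin and cells can't be separated.

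For the first session, allow three hours and bring the four pilot roots (saline, heat-killed and two hypochlorite-treated, one of them uninoculated), fresh culture, the kit, saline, pipettes, forceps and #1.5 glass-bottomed dishes.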